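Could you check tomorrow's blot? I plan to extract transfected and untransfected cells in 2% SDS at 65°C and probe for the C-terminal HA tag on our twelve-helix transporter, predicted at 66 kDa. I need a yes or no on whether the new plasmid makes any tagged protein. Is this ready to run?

Your extraction could change the protein before you see it, and that misleads whenever a newly made form is taken for the original. In oxygenase assays, for instance, extra iron can replace a peroxide product with an isomer, probably by cleaving its oxygen–oxygen bond.

With multipass proteins, SDS at 65°C can give a dominant aggregate about a quarter above the monomer, mimicking a glycoform while the true one runs below prediction. Naming bands therefore requires comparison with a cold, mild extract denatured without heat.

You aren't naming bands, though. A tagged aggregate can only come from tagged protein, so either form answers yes. Run it as written, and look for signal that the untransfected lane lacks.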